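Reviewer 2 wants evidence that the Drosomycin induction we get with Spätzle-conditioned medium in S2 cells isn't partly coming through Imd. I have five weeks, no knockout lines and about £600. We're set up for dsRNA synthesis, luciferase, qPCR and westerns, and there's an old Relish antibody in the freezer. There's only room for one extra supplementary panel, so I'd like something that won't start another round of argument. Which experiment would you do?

I'd knock down imd and PGRP-LC and show by qPCR that the Spätzle response survives, while the same knockdowns block a real Imd stimulus. That positive control is what stops the reviewer from blaming incomplete RNAi.

Use four dsRNAs: GFP, MyD88, imd and PGRP-LC. Bathe the cells in about 15 µg per million cells in serum-free medium for 45 minutes, add complete medium and leave them for three to four days. Then divide each population between mock-conditioned medium, Spätzle-conditioned medium and heat-killed E. coli. Measure Drosomycin and Diptericin against RpL32, sampling at about six hours for Diptericin and at your usual time for Drosomycin. Pilot the E. coli response first, and if it's weak, pretreat all conditions with 1 µM 20-hydroxyecdysone for 24 hours, checking that Spätzle still works.

Make the panel two aligned graphs, one per transcript, showing individual points from four independent experiments. You're looking for Spätzle-induced Drosomycin to need MyD88 but neither Imd component, and for Diptericin to rise only with E. coli and need both. Give effect sizes with confidence intervals, because a non-significant difference alone won't answer "partly", and put knockdown efficiencies in the legend. Allow a week for dsRNA and the pilot and three for replicates, leaving one spare. Primers and reagents should fit your budget.

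I would avoid Relish dsRNA as the test. In S2 cells, the Drosomycin promoter can need Relish as well as Dorsal to respond to Spätzle, even without upstream Imd signalling, so a drop would be ambiguous and invite another round. This may not hold in every stock, so check Relish beside imd dsRNA in your pilot before making that argument to the reviewer. Leave the antibody in the freezer, as an absent cleavage band with an old antibody proves little.

If imd or PGRP-LC knockdown does reduce the response, check whether the mock medium induces Diptericin over fresh medium, which would suggest peptidoglycan contamination, and repeat with a new batch. If the effect persists with clean medium, report its size and describe the induction as MyD88-dependent with an Imd contribution.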